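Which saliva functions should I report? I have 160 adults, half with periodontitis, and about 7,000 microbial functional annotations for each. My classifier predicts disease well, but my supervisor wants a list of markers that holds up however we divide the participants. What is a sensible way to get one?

Best answer: Average Gini importance over 20 differently seeded random forests within each of ten training splits. Keep features above each sorted curve's knee, refit for up to five rounds, and intersect the ten lists every round.

The metric matters because one miss disqualifies a feature. SHAP can leave you nothing despite similar accuracy. Reports differ, though, so compare selection frequencies on identical splits yourself.

Also, if your best-AUC round gives a tiny list, revisit earlier rounds. When disease is easy to predict, pruning can remove informative markers without denting performance.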